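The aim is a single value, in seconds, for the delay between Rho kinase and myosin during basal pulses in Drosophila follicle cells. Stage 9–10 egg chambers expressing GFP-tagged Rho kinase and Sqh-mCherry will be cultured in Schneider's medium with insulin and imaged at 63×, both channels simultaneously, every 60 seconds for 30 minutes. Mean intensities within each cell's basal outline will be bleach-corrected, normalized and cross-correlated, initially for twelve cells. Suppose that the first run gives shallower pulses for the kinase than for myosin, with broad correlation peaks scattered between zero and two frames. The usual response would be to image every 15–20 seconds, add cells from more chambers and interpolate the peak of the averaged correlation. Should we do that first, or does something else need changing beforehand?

Peaks between zero and two frames are what I would expect from a delay of about a minute or less, sampled once a minute. Basal pulses typically last several minutes, so their correlation peaks are inherently broad, and thirty minutes gives only a few cycles per cell. Faster sampling and more cells should help, unless something is biasing the lag, which averaging would preserve.

Could the tags do that? mCherry matures more slowly than GFP, but these pulses reflect recruitment of existing protein, so maturation adds no delay. Tagged kinase is also extra enzyme if overexpressed, yet the cells pulse and nothing described suggests abnormal contraction. Simultaneous acquisition removes any timing offset but lets GFP emission into the red channel, which would pull the peak toward zero. However, that would be the shallower oscillation leaking into the deeper one, so it is unlikely to dominate. Shallow kinase pulses are themselves unsurprising if much of the protein is diffuse.

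Schneider's medium adds some green background, which reduces contrast without shifting phase. Insulin affects signalling as well as sustaining the chambers, but it is constant and simply part of the conditions under which the delay is defined. Bleach correction removes a trend much slower than the pulses.

The outline deserves more thought, because it contracts as well as defining the measurement. Changing area or including junctional signal could put a shared rhythm into both means, with more effect on the shallow kinase trace. Nothing shows that this is happening, and it can be tested on the same movies, so it is no reason to wait. The excitation light can also damage cells, and I would be taking three to four times as many frames.

I am fairly confident that the usual response is right. I would image every 15–20 seconds, add chambers, interpolate the averaged correlation peak and bootstrap by chamber for the interval. I would lower the exposure per frame enough to preserve the original pulse period, and check that a fixed region inside each cell gives the same lag.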